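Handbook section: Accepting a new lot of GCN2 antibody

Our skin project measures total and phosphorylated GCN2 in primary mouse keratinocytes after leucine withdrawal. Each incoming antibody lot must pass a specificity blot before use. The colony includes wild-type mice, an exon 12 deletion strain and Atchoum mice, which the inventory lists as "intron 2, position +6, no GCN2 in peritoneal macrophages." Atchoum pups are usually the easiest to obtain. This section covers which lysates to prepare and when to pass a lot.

A quick comparison of wild type with Atchoum alone could condemn a good antibody by mistaking real GCN2 for background. Despite the macrophage annotation, this allele makes protein in fibroblasts, with or without UV.

1. Assume that Atchoum keratinocytes will give a band, fed or starved. Their coding exons are intact, and the donor site may still work. This remains a prediction until you test them.

2. Always run validated deletion keratinocytes beside the other two genotypes, because the verdict depends on having a true blank.

3. Lyse fed and leucine-starved cultures in denaturing buffer to preserve their phosphorylation state.

4. Probe duplicate membranes for total and phosphorylated protein. Phosphorylation alone cannot report abundance, and an antibody left from one probing can hinder the next.

5. Pass the lot if the expected band is present in wild type and missing from the deletion. A matching Atchoum band then indicates residual GCN2, whose activity is unknown.

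6. Record the Atchoum to wild-type ratio after correcting for loading, so that later users know whether these cells retain protein.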